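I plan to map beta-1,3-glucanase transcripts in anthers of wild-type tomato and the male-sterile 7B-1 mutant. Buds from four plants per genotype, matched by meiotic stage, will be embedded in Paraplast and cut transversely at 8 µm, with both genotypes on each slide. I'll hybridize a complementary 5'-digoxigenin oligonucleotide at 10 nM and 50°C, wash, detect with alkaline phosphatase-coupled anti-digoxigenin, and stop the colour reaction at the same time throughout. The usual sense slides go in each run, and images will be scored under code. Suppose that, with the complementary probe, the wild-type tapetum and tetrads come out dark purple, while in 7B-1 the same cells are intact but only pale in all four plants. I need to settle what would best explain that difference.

A tapetal cell keeps making and degrading RNA after the bud is picked, until fixative reaches it. With prompt fixation this lasts roughly minutes to tens of minutes, and its transcripts are then immobilized through embedding and sectioning. Slower fixation or greater RNA loss in 7B-1 could produce pallor, but it would have to remove most of the target in all four plants while leaving the cells intact. That is unlikely in similarly handled, stage-matched buds. Once sectioned, the cells lie open to the same probe, washes and substrate, so even a tetrad's callose wall offers little protection.

The cell could also turn purple without containing the transcript, by binding probe or antibody nonspecifically or supplying its own phosphatase. However, little native enzyme activity should survive fixation, solvents, hot wax and hybridization. Dense tapetal cytoplasm can be sticky, but stickiness would need to account for most of the dark colour and be largely absent from the same cells in the mutant. Either source would also darken the wild-type sense sections, so pale sense slides would dispose of this concern.

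Provided those slides are pale, the best explanation is that 7B-1 tapetum and tetrads contain less beta-1,3-glucanase transcript at this stage. Missing cells and unequal colour development are already accounted for. The result fits reduced or delayed expression of the enzyme that dissolves callose and releases microspores, although staining alone gives no fold change and does not establish the cause of sterility.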